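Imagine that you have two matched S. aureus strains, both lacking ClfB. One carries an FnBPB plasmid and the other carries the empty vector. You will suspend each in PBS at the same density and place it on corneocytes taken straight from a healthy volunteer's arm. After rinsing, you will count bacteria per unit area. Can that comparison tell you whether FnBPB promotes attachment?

You may remember that corneocyte counts can mislead in a blocking experiment. When healthy cells are pretreated with FnBPB's own N2N3 domain, adherence of at least one ClfB-negative strain shows no detectable decline, even though it depends on FnBPB. In that setting, you call the result inconclusive and turn to the ligand-sharing domain from ClfB, with a nonbinding control.

Now look at what goes onto our strips. They receive bacteria and buffer. There is no recombinant domain, and our conclusion does not depend on a soluble protein occupying anything. The strains differ in whether they make FnBPB, which is exactly the thing we want to test.

So do the ordinary experiment. Split each volunteer's sample between the strains, harvest both cultures in exponential phase, and incubate and rinse them identically. Code the slides before counting. Repeat across donors, treating the donor as your unit of replication. Then compare the paired counts directly, and if the FnBPB strain consistently attaches in greater numbers, conclude that FnBPB promotes adherence.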